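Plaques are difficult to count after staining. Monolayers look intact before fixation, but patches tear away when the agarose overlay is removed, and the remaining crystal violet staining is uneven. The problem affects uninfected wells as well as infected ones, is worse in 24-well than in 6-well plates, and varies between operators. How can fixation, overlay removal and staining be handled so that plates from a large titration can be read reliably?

The likeliest cause is that the agarose is pulling off incompletely fixed cells, which fits damage in uninfected wells and differences between operators. Fix through the overlay with 10% neutral buffered formalin, about 1 mL per well in 24-well plates or 2 to 3 mL in 6-well plates, for at least two hours or preferably overnight, meeting your validated inactivation time. Keep overlay depth consistent, since thicker plugs slow penetration.

Removal technique is the other main suspect, as small wells leave little room for a spatula. Collect the formalin as waste, add water for a few minutes, then run a gentle stream down the wall and let the plug slide out of the tilted plate without touching the bottom.

Cover the cells fully with 0.1 to 0.5% crystal violet in 20% ethanol, rock for 15 minutes, rinse by dipping in water and dry inverted. Work a few plates at a time so wells don't dry before staining.

Before the large titration, have two operators compare the old and new methods on uninfected plates, checking microscopically after each step. If sheets still lift, use just-confluent cells and poly-D-lysine coating, and check that the agarose is no hotter than about 42°C when poured.

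If tearing persists, switch to 0.6 to 1.2% Avicel, which simply washes off and suits large runs. Leave those plates undisturbed during incubation to avoid comets, and compare titers with agarose once before switching.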